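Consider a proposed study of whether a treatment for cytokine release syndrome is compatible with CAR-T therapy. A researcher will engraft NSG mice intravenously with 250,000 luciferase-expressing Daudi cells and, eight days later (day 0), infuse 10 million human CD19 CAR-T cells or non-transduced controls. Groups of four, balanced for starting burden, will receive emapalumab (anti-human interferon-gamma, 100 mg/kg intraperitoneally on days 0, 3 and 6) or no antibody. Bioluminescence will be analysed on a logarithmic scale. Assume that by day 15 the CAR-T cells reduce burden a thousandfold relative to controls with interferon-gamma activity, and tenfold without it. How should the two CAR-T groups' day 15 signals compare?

The comparison depends on whether emapalumab removes the relevant interferon-gamma activity for the whole 15 days. The cytokine comes from human CAR-T cells, and both these and the Daudi cells are human, so the antibody matches its target. Mouse interferon-gamma is scarce in NSG animals and acts poorly on the human receptor, so it cannot substitute.

The main concern is that the antibody might be cleared or saturated during the nine days after the last dose. A 20 g mouse receives about 2 mg per injection, or roughly 13 nmol. Human IgG can clear relatively quickly in NSG mice, but even a pessimistic two-day half-life would leave about 4% of the final dose on day 15. Spread through a few millilitres, that is roughly 100 nM or more. Interferon-gamma at a generous 10 ng/ml is only about 0.3 nM, leaving a several-hundredfold excess of high-affinity antibody. Continued secretion is also unlikely to exhaust it, since even a microgram per day would total only about 0.5 nmol over the experiment, against roughly 40 nmol of antibody given. Escape would require far faster clearance or far greater production than is likely, so the treated group should behave as lacking interferon-gamma activity.

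On the stated assumptions, CAR-T cells alone leave one thousandth of the control burden, while CAR-T cells with emapalumab leave one tenth. The emapalumab group's day 15 signal should therefore be about 100 times higher, a difference of two log10 units, provided the lower signal remains above imaging background. Both groups would improve on the non-transduced controls, but blockade would substantially impair tumour control in this model.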